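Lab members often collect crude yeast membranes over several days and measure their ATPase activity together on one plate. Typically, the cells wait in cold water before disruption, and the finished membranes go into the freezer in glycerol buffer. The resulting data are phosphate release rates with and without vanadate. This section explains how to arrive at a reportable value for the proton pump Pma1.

Labeling the vanadate-sensitive rate as Pma1 could credit the pump with a signal produced wholly by other enzymes. After this handling, oligomycin-sensitive background may be all that is measurable.

1. Remove the wait in water, because cells deprived of glucose lose some four fifths of their pump activity.

2. Run each batch the day it is made. Freezer storage takes about half even with glycerol present, and after starvation it can push Pma1 below detection.

3. Measure replicates without inhibitor, with 400 µM vanadate and with 40 µM oligomycin. Include fresh, unstarved membranes to show that the assay can detect the pump.

4. Remove the background by calculating (total − vanadate rate) − (total − oligomycin rate). Do not use this with oligomycin-resistant transporter variants, which would be counted as Pma1.

5. Enter "undetectable" when the answer falls within replicate scatter, and start a fresh preparation.

6. Test one batch before and after freezing if you must store samples. These estimates rest on one lineage, −20 °C storage and pH 7.5 assays, so other conditions may preserve more activity.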